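When a purified receptor stops activating one signalling partner, a hasty reader credits the added ligands with selectivity. Yet the response can return when lipid replaces detergent, which possibly distorts the receptor or makes it unstable.

Similarly, a fucose sugar on one antitrypsin variant seems irrelevant to enzyme binding once the sugar chain's ends are removed. With the ends present it helps, probably by repositioning them. Both preparations conceal an effect by discarding its surroundings.

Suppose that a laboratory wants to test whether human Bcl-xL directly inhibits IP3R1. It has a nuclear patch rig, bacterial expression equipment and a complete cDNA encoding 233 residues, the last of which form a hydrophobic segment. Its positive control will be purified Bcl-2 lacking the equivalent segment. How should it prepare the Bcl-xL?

Copying the control would ease purification, but would sever the protein's connection to its surroundings. The segment is an anchor, which may supply a membrane setting, as lipid does for the receptor, or additional contacts, as the sugar ends probably do. Deleting it would make Bcl-xL appear not to act directly.

Unlike purified Bcl-2, Bcl-xL needs its anchor to inhibit this channel. Express the entire protein with an N-terminal His6 tag, and confirm by intact mass that the tail survives production. Because stable, folded material can be inactive, also titrate 8–500 nM against dye-filled liposomes with 100 nM Bax and 20 nM cBid. Look for half inhibition near 20 nM before recording.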